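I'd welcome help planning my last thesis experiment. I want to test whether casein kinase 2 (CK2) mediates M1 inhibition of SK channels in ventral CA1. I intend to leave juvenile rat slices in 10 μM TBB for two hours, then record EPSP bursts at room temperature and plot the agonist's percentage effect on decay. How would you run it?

EPSPs decay more slowly in CK2 inhibitors alone, and with TBB this persists under SK blockade. Your percentages would bury that shift. TBB can also make the agonist look ineffective while somatic SK current still drops by about half.

Start by comparing raw baseline decay with vehicle, since labs' findings conflict. Next, voltage-clamp both groups and collect tails through baseline, agonist and apamin. Subtract what apamin spares, then calculate the fraction left in agonist. Frame the chapter around the soma, which is all this measures, and test whether TBB brings that fraction toward 1.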